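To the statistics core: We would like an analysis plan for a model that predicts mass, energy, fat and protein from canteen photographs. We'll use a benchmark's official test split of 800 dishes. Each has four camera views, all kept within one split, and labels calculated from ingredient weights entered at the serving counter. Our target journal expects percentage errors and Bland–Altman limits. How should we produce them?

Reviewers often ask about views of one dish leaking between splits, but your design excludes that. Our concern is that all four targets descend from one list of entries. When derived values share a source, a single mistake there spoils several at once, and scoring attributes it all to the predictor. An extra zero on the olive oil would inflate mass, energy and fat, while sparing protein. You might then report that the model underestimates fat and is unreliable for it. Fewer than eight grossly wrong dishes could widen your limits several-fold.

Please send us the labels first, without predictions, because even an official split needs auditing. We'll screen each target for impossible extremes, compare ingredients with customary portions, and reconcile them with the stated totals. After viewing flagged dishes, we'll repair weights where there is independent evidence, recalculate all four targets, and exclude records beyond repair.

We'll then score your predictions against both label sets. Percentage error will be 100 × mean absolute error / mean reference, using each set's own mean, and the limits will be the mean difference ± 1.96 standard deviations. Print both versions with the numbers altered or excluded: the original for comparison with published work, and the corrected as the better estimate of accuracy.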